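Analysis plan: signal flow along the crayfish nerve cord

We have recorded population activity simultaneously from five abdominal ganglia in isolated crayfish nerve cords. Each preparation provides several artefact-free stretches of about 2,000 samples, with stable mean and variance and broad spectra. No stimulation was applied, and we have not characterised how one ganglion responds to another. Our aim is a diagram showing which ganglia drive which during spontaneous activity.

The usual approach is to compute partial directed coherence (PDC) and keep links that beat phase-shuffled surrogates. However, a few nonlinear couplings can fill that diagram with false links, even among ganglia that interact linearly. The model probably uses other channels as proxies for inputs it cannot represent. Shuffling destroys those proxy relationships too, so they appear significant. We will therefore build two networks.

1. We will fit a multivariate autoregressive model, with order chosen by the Bayesian information criterion. Its coefficient matrices A_m and sampling rate fs give A(f) = I − Σ_m A_m exp(−2πifm/fs). PDC from j to i is |A_ij(f)|²/Σ_k|A_kj(f)|². Each link will be tested against at least 100 phase-randomised surrogates.

2. We will compute partial mutual information on mixed embedding (PMIME), covering all plausible delays. For each target, we will repeatedly add the lagged variable contributing the most conditional mutual information about its future, using nearest-neighbour estimates, until the gain is insignificant. A driver scores MI(future; its selected lags | other selected lags)/MI(future; all selected lags), where MI is mutual information. Nonzero scores define links.

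3. We will compare densities and edges. If PDC is much denser and strongly disagrees, we will suspect nonlinearity, set aside its entire network and favour PMIME.

4. Before accepting that choice, we will consider coupling confined to frequency bands, where PMIME can fail. Linear band-limited coupling favours PDC. Coupling that appears both nonlinear and band-limited will be reported as unresolved.

5. We will simulate known networks matching our record length and spectra, with linear, quadratic and band-limited couplings, and tabulate every edge's detection rate over about 100 realisations. Absent edges should appear at roughly our significance level or less.

The analyst must complete this last check, because the supporting evidence is limited to small simulated systems and varies between laboratories. No density threshold is established, and the cord may really be densely connected.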